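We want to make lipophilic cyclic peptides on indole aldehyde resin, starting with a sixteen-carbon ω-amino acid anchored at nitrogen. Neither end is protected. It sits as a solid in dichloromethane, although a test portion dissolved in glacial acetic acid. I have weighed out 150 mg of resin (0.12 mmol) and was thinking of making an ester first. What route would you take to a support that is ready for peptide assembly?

You can skip the ester and perform reductive amination directly in acetic acid/methanol, 3:2. Excess amino acid makes this workable despite protonation.

The decisive ingredient is a generous charge of 3 Å molecular sieves. Substituting trimethyl orthoformate, tempting in acid, tends to lower loading about threefold. Support for that figure is narrow, so run a small comparison if you need it for C16.

1. Fully dissolve 2.4 mmol of linker in 7.5 mL of glacial acetic acid.
2. Pour this onto your resin, 5 g of sieve pellets and 5 mL of dry methanol. Agitate for 18 hours at 37 °C.
3. Transfer the slurry away from the pellets, reusing its liquid to rinse them.
4. Stir the slurry with 3.6 mmol of NaBH3CN in 2.5 mL of dry methanol for 18 hours at ambient temperature. Keep it vented in a hood because of hydrogen and possible HCN. All liquids are cyanide waste.
5. Wash out the dust with methanol and dry.
6. Apply Fmoc-OSu/DIPEA (3/9 equivalents, DMF, 2 hours), then trityl chloride/DIPEA (2/10 equivalents, dichloromethane, 18 hours), washing after each.

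Quantify Fmoc on a dried sample before starting assembly.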